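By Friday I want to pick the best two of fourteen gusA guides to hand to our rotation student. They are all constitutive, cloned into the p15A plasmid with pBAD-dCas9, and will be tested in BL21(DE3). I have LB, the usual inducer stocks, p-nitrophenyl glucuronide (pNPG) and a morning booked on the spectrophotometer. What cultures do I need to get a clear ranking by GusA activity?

To separate the best guides from the merely decent ones, I need high activity in the no-guide control. That rules out my habit of adding 0.2% arabinose, which keeps GusA low in this system even with glucuronide present. Treating the control the same way would only show me that everything was squashed together.

I should not need induction anyway. The best guides knock activity down about 100-fold without it, probably on the dCas9 that leaks from pBAD.

On Tuesday I will try three guides that bind the non-template strand within about 500 bp of the start codon, plus the no-guide strain. Each overnight goes 1:50 into selective LB with 1 mM pNPG, in paired tubes with and without 0.2% arabinose. One extra no-guide tube gets neither additive. After 3 hours at 37°C, I will wash, permeabilize and measure rates.

I expect the control with pNPG alone to sit about 100-fold above that extra tube. If a good guide closes most of the gap uninduced, I will rank all fourteen on Thursday without arabinose.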